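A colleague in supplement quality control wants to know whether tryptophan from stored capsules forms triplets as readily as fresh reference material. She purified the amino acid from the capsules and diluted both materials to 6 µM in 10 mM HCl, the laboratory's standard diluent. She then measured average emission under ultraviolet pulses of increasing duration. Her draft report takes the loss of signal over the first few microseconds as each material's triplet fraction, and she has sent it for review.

Tryptophan in unbuffered acid grows brighter about 0.5–10 µs after illumination begins, apparently because light slowly shifts its protonation. That gain offsets the loss to the triplet, so her fractions will read too low, and agreement between materials would mean little.

She should repeat both measurements in 40 mM HEPES adjusted to pH 2 with HCl. Even this far below its normal range, HEPES evidently hastens proton exchange enough to make the gain negligible. Before comparing materials, she should step from 0 to 40 mM at maximum irradiance and confirm that the curve shape settles.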